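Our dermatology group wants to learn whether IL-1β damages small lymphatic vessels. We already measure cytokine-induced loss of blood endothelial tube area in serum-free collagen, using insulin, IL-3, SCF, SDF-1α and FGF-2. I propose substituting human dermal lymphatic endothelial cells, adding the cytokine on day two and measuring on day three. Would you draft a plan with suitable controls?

Your first task is to obtain tubes worth challenging. Simply swapping the cells yields mostly cords that appear to disintegrate unprovoked, leaving little for a cytokine to destroy. Build the networks with four regression-opposing drugs present from the beginning.

On day zero, mix passage 3–9 cells into 2.5 mg/mL collagen I at 2 million/mL, and allow 30 minutes for setting. Immediately cover with Medium 199 containing Reduced Serum Supplement II, which supplies insulin, FGF-2 at 50 ng/mL, and IL-3, SCF and SDF-1α at 40 ng/mL apiece. This feed must also carry forskolin at 10 µM, IBMX at 100 µM, SB239063 at 10 µM and tubacin at 10 µM. Reserve some gels for factors alone, and image from seeding onward. Branched, hollow networks should emerge within 48–72 hours without VEGF-C.

At 48 hours, supply fresh factors and drugs, and add IL-1β or vehicle. For a positive control, give 10 ng/mL TNFα, 10 ng/mL IFNγ and 1 µg/mL thrombin together, which overrides the drugs. In another set, withdraw the drugs now and add IL-1β or vehicle. Both groups are needed because withdrawal itself might cost you tubes.

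At 72 hours, fix and label CD31. Verify lumens in confocal cross-sections and quantify tube area at preset positions.

Expect no regression from IL-1β while the drugs remain, but don't conclude that it is harmless. The cells may express little receptor, yet these drugs also shield blood endothelial tubes from IL-1β. The withdrawal gels help you investigate that masking.

The culture method has mostly qualitative support from a single laboratory, so confirm the improvement over factors alone in a pilot plate. Longer exposures would need their own validation, because stability after day three is not established.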